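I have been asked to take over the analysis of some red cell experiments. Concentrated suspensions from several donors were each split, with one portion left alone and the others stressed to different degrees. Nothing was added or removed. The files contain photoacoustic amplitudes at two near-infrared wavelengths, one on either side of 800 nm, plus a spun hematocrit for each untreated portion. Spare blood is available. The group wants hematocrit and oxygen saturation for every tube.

My first instinct is that equal hemoglobin should give equal signal. But stress can break cells, and at these concentrations apparent hemoglobin drops about in step with the fraction broken. With a fifth lysed, I should expect to lose around a fifth. Free hemoglobin still absorbs, and reduced scattering may explain the loss, though that is unsettled.

So each donor's untreated portion has to be my anchor. After normalizing by fluence and gain, I will solve P = εHb·a + εHbO2·b at the two wavelengths, where the ε values are extinction coefficients, and set T = a + b. If the untreated portion has signal T0 and hematocrit H0, I can report H0·T/T0 as intact-cell hematocrit and 1 − T/T0 as the lysed fraction. Saturation is b/T, in which the shared loss mostly cancels, though its absolute value needs a separate check.

This has had little validation, and the formula can overstate heavier lysis. I will therefore blend spare blood with its clarified lysate at known fractions up to 30%, fit a correction curve for each donor, and compare my answers with spun hematocrits.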